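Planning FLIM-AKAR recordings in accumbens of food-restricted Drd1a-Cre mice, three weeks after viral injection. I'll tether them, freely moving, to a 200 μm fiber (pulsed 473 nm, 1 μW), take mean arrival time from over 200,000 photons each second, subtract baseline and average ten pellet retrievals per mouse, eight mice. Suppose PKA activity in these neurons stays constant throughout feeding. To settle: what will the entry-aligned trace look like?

The main thing that could move your trace without PKA is a change in the mixture of photons. Mean arrival time doesn't depend on brightness itself, so fiber bending or blood absorption that dims everything equally has no effect. However, fiber and tissue autofluorescence have their own arrival times, and movement or hemodynamics during retrieval could change their share. Any such shift would be locked to entry and survive averaging.

To size that roughly, suppose background supplies 5% of the photons and differs from the sensor by 1 ns. A 2% change in sensor brightness relative to background then shifts the mean by about 1 ps, and a 10% change by about 5 ps. Typical sensor responses are tens of picoseconds, so mimicking one would take much more background or a large intensity swing. Over 200,000 photons per second at only 1 μW is consistent with good expression, and an implanted fiber moves little relative to the tissue. Metabolic changes in flavin fluorescence would affect only a fraction of that already small background.

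Counting effects are smaller concerns. Assuming a repetition rate of tens of megahertz, you detect a photon on roughly 1% of pulses or fewer, so modest rate changes should barely alter pile-up. With an arrival-time spread of around 2 ns, shot noise is roughly 4 to 5 ps per one-second bin, falling to about 1.5 ps per mouse and 0.5 ps across all 80 retrievals. Slow drift will add a little, though baseline subtraction removes most of it.

If PKA activity stays constant, along with the opposing phosphatase activity, expect an essentially flat trace around zero, with wiggles of a picosecond or two and no sustained lifetime drop after entry. The intensity trace may move while lifetime stays level. If you later want to interpret a shift of only a few picoseconds, the non-phosphorylatable T391A sensor is the appropriate comparison.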